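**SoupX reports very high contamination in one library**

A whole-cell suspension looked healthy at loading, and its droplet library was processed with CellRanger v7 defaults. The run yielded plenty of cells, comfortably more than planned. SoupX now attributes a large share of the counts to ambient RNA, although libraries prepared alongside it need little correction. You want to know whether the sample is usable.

Surplus barcodes with few UMIs can inflate the estimate severalfold, so correcting now could remove real expression. Check the log-UMI histogram for a separate low peak. If it is present and your loading count is reliable, rerun CellRanger with `--force-cells` about 20% above expected recovery, raising this if the peak vanishes. Remove the remaining low peak at this library's trough, unless it has distinctive markers suggesting real cells. Recluster and rerun SoupX with the complete raw matrix. Support for this remedy is limited, so verify that neighbouring caps give similar estimates.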